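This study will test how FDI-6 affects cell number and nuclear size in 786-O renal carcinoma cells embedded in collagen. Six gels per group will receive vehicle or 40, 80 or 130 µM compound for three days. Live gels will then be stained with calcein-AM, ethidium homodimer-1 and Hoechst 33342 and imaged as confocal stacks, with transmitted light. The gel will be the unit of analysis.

Cells will be defined by their calcein outlines without nuclear seeds, with ethidium-positive cells added and bodies seen only in transmitted light flagged. High-dose FDI-6 can leave roughly half of cells without visible Hoechst staining, and ethidium may not mark them, so nuclear counts could exaggerate cell loss. Independently segmented DNA will be assigned to bodies, each scored as having an intact, fragmented or undetectable nucleus. Every gel's cell total, fragmented fraction and undetectable fraction will accompany its nuclear sizes. Because the effect's size in these cultures is uncertain, blinded manual body counts will check every group.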